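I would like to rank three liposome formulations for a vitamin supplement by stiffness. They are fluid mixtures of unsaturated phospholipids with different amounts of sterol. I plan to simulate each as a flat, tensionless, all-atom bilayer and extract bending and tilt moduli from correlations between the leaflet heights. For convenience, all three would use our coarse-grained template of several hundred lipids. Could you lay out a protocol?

Let each formulation's all-atom behavior set its box size. Your analysis works only at wavelengths long enough for the leaflets to undulate together, below a decoupling wavevector called qd. In pure, tensionless DPPC near 320 K, qd is about a quarter lower in CHARMM36 than in MARTINI, and matching the number of usable wavevectors takes almost twice the lipids. Your mixtures may shift similarly. Composition matters too: 50% cholesterol roughly doubles qd in MARTINI DPPC. Your lowest-sterol formulation could need the widest box.

1. Equilibrate a pilot of each mixture in the template, using the production force field and temperature. Record the mean side L.

2. Fourier transform the two leaflet surfaces and calculate C(q) = Re⟨h₊(q)h₋(q)*⟩.

3. Fit the bending modulus κ, tilt modulus κθ and qd together with L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴]. Restrict the fit to q < 0.9qd, updating the range as qd changes.

4. List the distinct nonzero values of (2π/L)√(i² + j²) for integers i and j, and count those in range. This is the decisive step. Four is the least you can accept, and running longer leaves the list unchanged. A pilot with too few points to determine qd fails here too.

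5. Refit with separate time blocks and several cutoffs. The resulting spread needs to be smaller than the differences you want to rank.

6. Enlarge any box that lacks points. The fourth magnitude is 2π√5/L, so choose L comfortably above 2π√5/(0.9qd). The lipid count is N = 2L²/a, using that mixture's mean area per lipid a. Refit and confirm that the errors drop. Additional sampling may tighten them further.

Keep the template wherever it passes, and rank two formulations only when their stable moduli differ by more than their uncertainty.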